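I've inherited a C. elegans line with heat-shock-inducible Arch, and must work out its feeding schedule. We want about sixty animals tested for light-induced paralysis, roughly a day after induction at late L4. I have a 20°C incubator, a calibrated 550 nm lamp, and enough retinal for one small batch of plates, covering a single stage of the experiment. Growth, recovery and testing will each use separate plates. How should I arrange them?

I have a consumable that can be given in only one window, and a protein that exists for only part of the experiment. My instinct is to stock the animals up early. But stocking up works only when the reserve outlasts the delay, and otherwise the protein is born with nothing to bind.

If I spend the retinal on growth plates, it will be withdrawn before Arch is made. The free pool appears to be inadequate within about 6 hours, against the 12 or so that Arch needs for full effect. That schedule yields essentially no paralysis, and I'd have used my whole supply to decide, wrongly, that the line was dead. A few minutes on supplemented test plates would be too short to rely on.

The retinal belongs where the worms will sit with Arch already in them. Existing Arch loads in about 3 hours, even in animals induced without retinal. I'll grow them on plain food, heat shock for 30 minutes at 37°C, and put them on recovery plates seeded with bacteria containing 500 µM retinal, dark at 20°C. At 24 hours I'll move them to plain test plates, which is safe because loaded Arch stays functional for at least another day.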